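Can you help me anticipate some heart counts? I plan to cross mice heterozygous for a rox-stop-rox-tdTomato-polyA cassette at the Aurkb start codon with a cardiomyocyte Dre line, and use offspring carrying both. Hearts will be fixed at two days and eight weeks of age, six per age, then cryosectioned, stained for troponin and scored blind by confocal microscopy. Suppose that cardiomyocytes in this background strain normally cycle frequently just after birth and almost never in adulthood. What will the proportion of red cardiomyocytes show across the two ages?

You would expect a substantial minority of cardiomyocytes to be red at two days and almost none at eight weeks. Dre removes the stop permanently, but tdTomato still depends on the Aurkb promoter, so the colour fades after cells stop cycling.

The insertion probably disables that copy of Aurkb, which could disturb proliferation. To erase the age difference, though, it would have to nearly abolish neonatal cycling or sustain cycling into adulthood. Your mice retain an intact copy, which generally supports normal development, and both ages share the genotype. The steep fall should hold, reflecting the loss of cardiomyocyte cell-cycle activity with age.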